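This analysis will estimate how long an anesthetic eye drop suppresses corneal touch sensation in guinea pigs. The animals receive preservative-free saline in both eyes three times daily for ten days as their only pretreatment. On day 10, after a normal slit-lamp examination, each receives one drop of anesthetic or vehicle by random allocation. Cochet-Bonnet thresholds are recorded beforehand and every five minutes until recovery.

Short filament readings arise when a drug or an injury dulls corneal sensation. Under continuous benzalkonium chloride and scopolamine, guinea pig corneas are nearly numb around day 10 and hypersensitive by day 21, so baselines in that model must wait. These animals have received only saline, and that source of numbness is absent. We will therefore use the day 10 predose baseline, calculate each animal's time to return to it, and compare anesthetic with vehicle. Any temporary loss of sensation beyond that seen with vehicle will be attributed to the anesthetic.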